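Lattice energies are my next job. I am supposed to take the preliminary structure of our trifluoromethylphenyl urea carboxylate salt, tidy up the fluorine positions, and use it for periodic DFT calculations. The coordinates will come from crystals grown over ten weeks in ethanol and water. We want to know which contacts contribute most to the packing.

First I need accurate negative electrospray masses for a washed crystal, its liquor and the original powder. During weeks in aqueous ethanol, one such salt turns its CF₃ into COOH, probably by hydrolysis, giving an ion 23.998 Da below the parent. Tidying the fluorines could therefore give me energies for a crystal we never grew. If the crystal shows that ion, I will try a planar carboxyl model and recheck protons and charges. If it retains CF₃, I can refine the fluorines. The calculations will wait for the crystal's mass.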